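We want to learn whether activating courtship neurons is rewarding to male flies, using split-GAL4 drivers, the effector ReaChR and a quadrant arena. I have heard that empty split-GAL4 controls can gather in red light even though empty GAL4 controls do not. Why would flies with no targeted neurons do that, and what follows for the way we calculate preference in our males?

The cause is unknown. It could be a visual response, perhaps dependent on genetic background, or it could be leaky effector expression. The attraction is established for one empty split-GAL4 genotype with Chrimson, in walking, retinal-fed females at 617 nm with controlled airflow. For ReaChR males, it is a reason to measure the baseline.

The calculation does not require a mechanism.

1. If a fraction p of flies occupies the light, the preference index is p − (1 − p) = 2p − 1.
2. Let b be the index without targeted activation, and a the change that activation produces. A line then scores b + a. Swapping quadrants leaves any light attraction in b, because that attraction follows the light.
3. Assume that the line and its empty control share b. Subtracting their mean indices then estimates a.

With positive b, a score of zero implies avoidance only under that assumption, since the line might simply lack the bias. With b at zero, subtraction changes little.

Interleave empty split-GAL4 males carrying the same ReaChR effector in your arena, and report preference relative to them.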